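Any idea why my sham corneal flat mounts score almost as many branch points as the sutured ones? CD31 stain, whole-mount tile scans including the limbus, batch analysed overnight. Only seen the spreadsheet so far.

It's probably the limbus. Its dense vascular plexus is CD31 positive in every eye and can swamp the branch points from new vessels. A sham cornea should be essentially avascular inside that ring, so open the skeleton overlays for three shams and three sutured corneas and see where the points fall.

If they sit around the rim, draw a region along the inner edge of the limbal arcade and rerun inside it, using the same rule for all eyes, blinded if possible. Exclude the relief cuts and any attached iris too. Apply the region after thresholding, as blacking out the surroundings can create false edges.

If points are scattered over empty central cornea, automatic thresholding is probably turning background into vessels. Use a fixed threshold based on the sutured samples and add a minimum object size. Points along straight lines or creases indicate tile seams or folds, which need shading correction or masking.

If the shams contain real ingrowing vessels, check the sample labels and whether the sham procedure injured the cornea. If the sutured corneas look bare, check for sutures that fell out early.

Test the revised settings on those six before another overnight run. Should branch counts remain noisy, vascularised area as a percentage of corneal area is a robust standard readout. You're unlikely to need any restaining.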